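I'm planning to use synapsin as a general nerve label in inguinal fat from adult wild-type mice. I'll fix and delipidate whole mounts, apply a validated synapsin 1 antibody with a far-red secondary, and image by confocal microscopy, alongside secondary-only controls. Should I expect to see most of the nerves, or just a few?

**Best answer:** People usually worry about lipid obscuring deep axons, but your delipidation addresses that.

Relying on one marker does raise the question of coverage, since skipped subtypes make a network look sparse. Systemic AAV9 using the synapsin promoter hSyn1 can miss tyrosine hydroxylase-positive and CGRP-positive axons here, beyond rescue by anti-GFP. The cause is unknown and reports are mixed, so vector users should start with EF1α and verify it by counterstaining.

That failure requires a delivered construct to be expressed, and you have none. Your antibody detects the native protein, which most of these nerves contain even when the promoter fragment fails to label them. Expect to see most of the nerves, and stain and image as planned.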